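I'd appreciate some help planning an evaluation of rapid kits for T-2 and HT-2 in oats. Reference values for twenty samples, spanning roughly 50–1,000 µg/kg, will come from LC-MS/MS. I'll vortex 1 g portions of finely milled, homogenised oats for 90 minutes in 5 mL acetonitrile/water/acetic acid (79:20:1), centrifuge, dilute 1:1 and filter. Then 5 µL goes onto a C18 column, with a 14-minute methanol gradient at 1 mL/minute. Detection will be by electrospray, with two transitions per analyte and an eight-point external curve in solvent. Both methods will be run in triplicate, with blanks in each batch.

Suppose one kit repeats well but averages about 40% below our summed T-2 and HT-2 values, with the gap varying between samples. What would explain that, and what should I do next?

For the kit to be right, your reference would have to read about 1.7 times too high, so consider first whether solvent calibration could do that. Your preparation dilutes the oats tenfold, giving 5–100 ng/mL, or 25–500 pg of analyte with the extract of only 0.5 mg of oats per injection. That should not overload the column or detector, and 90 minutes in acidified aqueous acetonitrile should extract both compounds well. Matrix effects of roughly 10–30% are plausible, but extraction losses and ion suppression lower the reference, which would narrow your gap. Only enhancement would widen it, and nearly 70% is unlikely at this loading.

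The kit's antibody is a stronger candidate. Many are calibrated with T-2 and recognise HT-2 less well, while HT-2 usually dominates in oats, in varying proportions. As an illustration, with 70% HT-2 and 40% cross-reactivity, the kit would report 0.30 + 0.70 × 0.40, or 58% of the true sum. As the HT-2 share moves from 50% to 90%, it would report 70% to 46%, while repeating well on each sample. That matches both the size and the variability you describe.

The kit could also extract incompletely in its short protocol, or flatten near the top of its range. Saturation would make the shortfall grow with concentration and disappear on dilution, so it is easy to distinguish.

The likeliest explanation is that the kit under-recognises HT-2. Plot the kit-to-reference ratio against each sample's HT-2 fraction, expecting a downward line, then test blank oat extract spiked separately with each analyte to measure cross-reactivity. Run an oat reference material or spiked blank oats through both methods to document your recovery and expose any kit extraction loss. If weak HT-2 recognition is confirmed, report it as a composition-dependent negative bias, which no single correction factor will fix.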